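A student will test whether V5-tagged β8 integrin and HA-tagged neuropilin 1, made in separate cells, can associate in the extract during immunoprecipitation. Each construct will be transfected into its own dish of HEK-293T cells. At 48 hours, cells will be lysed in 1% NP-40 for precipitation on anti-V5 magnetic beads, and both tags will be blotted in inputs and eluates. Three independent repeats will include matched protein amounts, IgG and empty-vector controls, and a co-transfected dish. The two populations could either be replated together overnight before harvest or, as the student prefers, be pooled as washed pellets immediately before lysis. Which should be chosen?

I start with a β8 molecule on a cell in one dish and a neuropilin molecule on a cell in the other. If their cells are replated together, they spend a night with neighbouring membranes touching. Both proteins have large extracellular regions, so they could bind across a junction, and some material might pass between cells in vesicles. A complex formed then could survive NP-40 and reach the beads. An HA band in that eluate would leave me unable to say whether association happened before or after lysis.

If the cells are instead washed and pooled as pellets, the two molecules remain in separate membranes until almost the moment detergent arrives. Could they bind during that brief contact? It is conceivable, but a few moments in a pooled pellet offer very little opportunity compared with the lysis, clearing and bead incubation that follow. Throughout those steps they share an extract, which is exactly the encounter the student wants to test.

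I wonder next whether β8 would be in a fit state to bind. It needs αv as a partner, but HEK-293T cells supply that, and pairing occurs within the producing cell under either arrangement. Replating would offer no advantage there, and would add a detachment step and a night in which the proportions of the two populations could drift.

At the beads, neuropilin might stick without any help from β8, but the IgG and empty-vector controls address that. Poor expression or failed capture would show when both tags are blotted in inputs and eluates. The co-transfected dish shows whether an association can be recovered in this buffer at all, making a negative mixed sample interpretable, while matched protein amounts and three repeats support the comparison. A positive could involve bridging proteins or shared detergent micelles, but that would still be association in the extract, and direct binding is not the claim.

The student's preference is the right one. Pool the washed pellets immediately before lysis and run the experiment as planned.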